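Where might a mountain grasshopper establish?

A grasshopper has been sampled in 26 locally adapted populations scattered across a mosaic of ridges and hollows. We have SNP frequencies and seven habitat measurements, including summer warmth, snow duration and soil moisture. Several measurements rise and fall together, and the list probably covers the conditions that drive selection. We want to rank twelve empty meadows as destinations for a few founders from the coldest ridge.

Local selection makes frequencies approximately Y = XBᵀ + ancestry + noise, where X holds standardized environments. An environmental shift d therefore calls for frequency changes Bd. Their mean square over L SNPs is the geometric offset, dᵀBᵀBd/L.

Estimating B jointly gives error variance roughly proportional to (XᵀX)⁻¹, which grows large with few populations and correlated variables. Separate estimates double-count shared effects, but that can damage rankings less.

So fit one latent factor mixed model per variable, stack the effect vectors as B's columns, and favor low-offset meadows. Only simulations support this, so check stability by omitting each population.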